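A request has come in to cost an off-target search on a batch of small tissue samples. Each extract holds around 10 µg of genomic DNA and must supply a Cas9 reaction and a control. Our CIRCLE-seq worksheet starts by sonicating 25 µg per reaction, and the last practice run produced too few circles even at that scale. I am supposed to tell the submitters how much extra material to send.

My first instinct is to multiply up from the practice run, but that would treat our sonication losses as part of the assay. Changing the fragmentation could matter more than any realistic increase in tissue. With enzymes, recovery can reach several percent, against a nominal 1% for our worksheet. Perhaps sonicated ends accept adapters poorly, though that remains a guess.

So I will hold the request and test enzymatic fragmentation on spare DNA extracted like theirs. It must be free of EDTA, which inhibits the digestion. I will pick the incubation that gives 300 bp from a quick time course, digest 4 µg, and leave the adapter, exonuclease and circularization steps unchanged.

Recovery is nanograms of circles divided by nanograms of input. Each sample needs two lots of 250 ng, so its required input is 500 ng divided by recovery. Anything from 5% upward makes 10 µg sufficient.

The gain is not well replicated, so I will promise nothing yet. I will ask for more material only if my measured recovery leaves a shortfall.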